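Dear colleague,

When can you say that a bacterium has left a mouse's gut? Its absence from the droppings for weeks seems convincing, yet culturing the gut contents can still recover it. The reason is unknown, though intermittent shedding is a possibility. What carries over to other work is the logic: if something must both exist and show itself elsewhere to be counted, a blank can't tell you which requirement failed.

This brings me to your proposal.

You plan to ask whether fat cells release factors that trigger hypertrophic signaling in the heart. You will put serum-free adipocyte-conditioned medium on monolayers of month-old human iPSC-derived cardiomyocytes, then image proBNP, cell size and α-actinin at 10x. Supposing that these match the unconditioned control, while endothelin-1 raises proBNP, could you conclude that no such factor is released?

Your images stand to signaling as droppings stand to gut carriage, although the biology is unrelated. The cells must respond and then display the response. A modest stimulus might achieve only the first, and you would give up a correct hypothesis. Endothelin-1 shows only that a powerful stimulus is visible, and even it can brighten the fibers without enlarging the cells.

Staining for proBNP and low-power morphology can both miss treatments that lift NPPA or NPPB mRNA two- to fivefold, and I suspect that your medium could be missed too. Please collect RNA at 24 hours from four or five differentiations, and measure both genes against ACTB and 18S. Add 10 nM bryostatin-1 as a moderate control. Call the medium inactive only if both controls respond and your confidence limits exclude a meaningful rise in either gene.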